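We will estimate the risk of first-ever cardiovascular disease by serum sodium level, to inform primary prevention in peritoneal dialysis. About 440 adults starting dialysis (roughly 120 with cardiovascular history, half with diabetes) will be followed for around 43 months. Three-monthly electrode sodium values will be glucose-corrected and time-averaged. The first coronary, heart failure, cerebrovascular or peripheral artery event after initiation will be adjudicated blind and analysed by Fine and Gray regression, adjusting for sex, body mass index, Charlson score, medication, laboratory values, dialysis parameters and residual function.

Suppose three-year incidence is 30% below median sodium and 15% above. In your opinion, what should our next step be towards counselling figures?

Let's follow a patient who had an infarct two years before dialysis. On day one our clock resets, but her scarred ventricle does not. Between exchanges she retains fluid, and poor cardiac output drives thirst and vasopressin release. She drinks, perhaps needs icodextrin, and her sodium drifts down. When she is admitted with heart failure, we record her first event after initiation. Yet she left the state we care about, never having had cardiovascular disease, before we drew any blood.

We have roughly 120 such patients among 440, so how much could they matter? As a rough illustration, let's give them a 45% three-year risk and everyone else 14%, with no sodium effect at all. If 90 of them fall below the median, we get about 27% versus 18%, over half our gap. Even if they split evenly, they inflate the absolute risks. Charlson adjustment cannot turn recurrences into first events, and blind adjudication and Fine and Gray regression do not change who was eligible.

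Now let's follow someone who starts free of disease. As his heart begins to fail, his sodium may fall, and that value enters his average. We would be predicting his event with information unavailable when we counselled him, especially if values after the event also count. This could exaggerate the gap, although the eligibility problem is the more certain one.

So our next step is to reanalyse only the roughly 320 patients without cardiovascular history, and we should not quote 30% and 15% as first-ever risks. We use baseline sodium, or an early average with follow-up starting afterwards, and treat non-cardiovascular death as competing. We should expect lower absolute risks and probably a smaller gap, though an association may survive. With perhaps 40 to 60 events, we need a lean model including age and diabetes, then external validation before counselling.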